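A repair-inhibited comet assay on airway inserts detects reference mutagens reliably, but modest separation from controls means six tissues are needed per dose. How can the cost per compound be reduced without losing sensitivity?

I would first try to lower the background caused by the inhibitors. Long incubations with hydroxyurea (HU) and cytarabine (AraC) can accumulate breaks in untreated tissue, narrowing the assay window. Replication scales with the square of noise over effect, so improving separation by about 40% at the same variability lets three tissues do the work of six.

1. Locate the background. Compare vehicle tissues with and without inhibitors. If both are high, work on gentler dissociation and faster, colder handling.

2. Optimise the block. The usual 1 mM HU with 10 µM AraC suits monolayers but can raise background in differentiated bronchial tissue, so titrate down around 0.25 mM and 2.5 µM for a 24 hour exposure. Then compare your current schedule with the final 2, 4 or 6 hours only. Include AraC alone, up to 10 µM, since HU may add little in mostly nondividing tissue. Aphidicolin at about 5 µM is the fallback. Choose by separation relative to scatter at a low reference dose, because weaker or shorter trapping can also lose signal.

3. Replicate where the variation is. Use existing data to separate tissue, gel and run variance. If gels dominate, score three per tissue at 50 comets each. The tissue remains the experimental unit, so extra gels cannot fix differences between inserts.

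4. Share controls and fit a trend. Run several compounds against one vehicle group and one positive control, and analyse doses together. Four compounds at three doses in triplicate, with six vehicle and two positive tissues, need 11 inserts each.

5. Find doses cheaply. Bracket the range in submerged cells, extending it upward because inserts may need higher doses, then confirm tolerability with TEER and LDH release on the comet inserts themselves.

If tissue variation remains limiting, consider 96-well inserts, which still supply enough cells. Growing your own pays only with steady demand, since differentiation takes about four weeks.

Before adopting three tissues, check power for the smallest increase that matters, then confirm across three batches with a weak mutagen, one requiring metabolic activation and a cytotoxic nongenotoxin. Strong positives alone would conceal lost sensitivity.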